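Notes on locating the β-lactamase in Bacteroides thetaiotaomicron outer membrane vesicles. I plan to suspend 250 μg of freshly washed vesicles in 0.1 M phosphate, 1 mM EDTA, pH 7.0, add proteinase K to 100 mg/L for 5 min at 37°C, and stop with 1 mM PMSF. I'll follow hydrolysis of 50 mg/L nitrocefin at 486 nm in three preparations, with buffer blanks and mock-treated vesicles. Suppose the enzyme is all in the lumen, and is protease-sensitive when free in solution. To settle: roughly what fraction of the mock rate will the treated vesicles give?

The assay depends on a size difference. Nitrocefin, at about 0.5 kDa, can enter through porins, whereas proteinase K, at about 29 kDa, cannot. Could the protease get in anyway? It would need large membrane breaches in a substantial share of the vesicles. EDTA can loosen the outer leaflet, but five minutes at 1 mM, with freshly washed vesicles and no detergent, is unlikely to open protein-sized holes. Clipping exposed protein loops also leaves the bilayer intact, so the luminal enzyme should stay protected.

I expect the treated vesicles to give essentially the full mock rate, roughly 90–100% after blank subtraction, with any small shortfall reflecting assay scatter or a few damaged vesicles.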